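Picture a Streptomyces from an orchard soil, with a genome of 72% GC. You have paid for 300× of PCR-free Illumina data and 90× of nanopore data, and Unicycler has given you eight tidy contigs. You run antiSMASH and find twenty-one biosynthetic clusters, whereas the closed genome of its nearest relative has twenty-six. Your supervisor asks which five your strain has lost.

Possibly it has lost none. Unicycler starts from an Illumina graph, and GC-rich stretches missing there can stay missing, however deeply you sequenced. Above 70% GC, that can cost over a tenth of the genome, although hybrids at 30–68% can be almost whole. Labs report mixed results, so test your own strain. Assemble the nanopore reads by themselves, polish with the Illumina reads, and align the two assemblies as DNA. Call a cluster absent only when neither the new assembly nor the raw long reads, mapped to the relative, contain it.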